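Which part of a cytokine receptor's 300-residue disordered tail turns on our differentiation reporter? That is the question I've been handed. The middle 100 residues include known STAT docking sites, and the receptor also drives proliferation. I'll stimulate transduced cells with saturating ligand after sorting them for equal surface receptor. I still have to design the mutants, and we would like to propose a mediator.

Poor delivery to the membrane is the obvious hazard with receptor mutants, but sorting equalizes surface levels.

Less obvious is the trouble with testing a long interval all at once. Its removal can cripple a motif outside it, so the missing sequence and the missing function need not coincide. Without its middle third, my receptor might still drive proliferation yet fail at differentiation because an adjacent motif is disabled. I would blame STAT docking on inadequate grounds.

I'll instead walk end-to-end deletions of 10 to 25 residues across the middle and both flanks. Alongside them, I'll test nested tail fragments on the receptor, retaining its kinase-binding region. One that signals without the middle would show that the middle is not essential.

Any small deletion that abolishes a response also moves downstream motifs toward the membrane, so I'll put back as many unrelated residues and retest both responses individually. Whichever returns probably depended on distance. Mediators get proposed once those tests are done and the two series agree.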